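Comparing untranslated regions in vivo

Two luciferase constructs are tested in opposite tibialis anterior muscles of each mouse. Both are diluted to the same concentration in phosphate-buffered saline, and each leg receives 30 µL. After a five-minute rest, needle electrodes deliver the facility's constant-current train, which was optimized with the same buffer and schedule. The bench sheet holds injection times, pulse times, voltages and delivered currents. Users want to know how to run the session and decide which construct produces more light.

The customary approach is to inject, let the DNA spread and then pulse, and its flaw appears when the protocol relies on a poorly conducting carrier. Sucrose, for example, strengthens the field at constant current only while it holds conductance down, and living muscle undoes that within about five minutes. Such injections need immediate pulses. Here the DNA is in phosphate-buffered saline, which is rich in ions. It creates no period of low conductance for the rest to use up, and the current was chosen under these same conditions. Follow the normal schedule.

1. Assign constructs to left and right legs at random, so that an operator's better side does not favor either one.
2. Anesthetize the mouse, keep it warm and load the facility's pulse program. Preparing first makes the schedule easy to keep.
3. Inject 30 µL into each muscle, noting the time and any leakage. Unequal retained doses would distort the comparison.
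4. Give each leg its five-minute rest, timed from its own injection. This matches the conditions for which the settings were selected.
5. Place the electrodes at the injection site with the standard depth and spacing, then deliver the train. Geometry affects both the strength of the field and which fibers it reaches.
6. Enter the voltage and delivered current, and calculate conductance as G = I/V. Judge it against the usual range for this buffer. A value above that of uninjected muscle is unsurprising with a salt solution, whereas an outlier calls for a look at contact and placement.
7. Image both legs on the same day and at the same interval after luciferin, because the signal changes with both.
8. Subtract background, take the log ratio of the two constructs within each mouse, and report the mean with its confidence interval. Pairing removes much of the variation between animals, and no correction for the rest period is needed.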